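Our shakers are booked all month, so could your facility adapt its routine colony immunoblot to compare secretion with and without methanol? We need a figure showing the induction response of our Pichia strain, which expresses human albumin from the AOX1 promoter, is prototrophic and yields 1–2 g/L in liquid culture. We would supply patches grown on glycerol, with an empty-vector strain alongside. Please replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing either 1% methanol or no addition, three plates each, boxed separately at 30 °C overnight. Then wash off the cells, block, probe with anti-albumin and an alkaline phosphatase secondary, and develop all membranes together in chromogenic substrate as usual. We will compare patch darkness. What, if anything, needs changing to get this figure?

The figure requires patch darkness to track secretion. The empty-vector strain will reveal endogenous phosphatase or antibody cross-reaction, separate boxes limit methanol vapour transfer, and joint development equalizes staining time.

The plate with no addition is less neutral than it appears. Yeast extract and peptone supply amino acids that support protein synthesis, but once carried-over glycerol is consumed, little remains to repress AOX1. Derepressed expression is expected, perhaps at a few percent of the induced level.

Whether that matters depends on the membrane, which accumulates secreted protein all night. A yield of 1–2 g/L, assuming tens of grams of cells per litre and several days of production, suggests roughly 10 µg per milligram of cells overnight. Even 1% of that is about 100 ng from a milligram patch, whereas alkaline phosphatase detects nanogram amounts or less. Uninduced patches could therefore stain strongly while induced patches saturate, making a large response look slight. The empty-vector strain would not expose this, because the background is real albumin.

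Shorter development would help only if membrane binding were not itself saturated. Adding glycerol would suppress the background, but would change the comparison to repression versus induction. Reducing the cell load keeps the intended comparison and lowers the albumin captured. Methanol also feeds growth, so the result will remain semiquantitative.

The change needed is to replace replicated patches with equal-volume spots of washed, density-matched cells in a tenfold dilution series, from about a million to a hundred cells per spot, for both strains on every membrane. Keep the two media and three plates each, stop development together while the dilute spots are still pale, and make the figure from the range in which darkness still changes with cell number.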